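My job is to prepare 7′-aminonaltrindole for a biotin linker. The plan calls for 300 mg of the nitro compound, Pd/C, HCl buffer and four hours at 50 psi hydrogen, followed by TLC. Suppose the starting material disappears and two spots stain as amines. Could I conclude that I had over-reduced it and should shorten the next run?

I'd be naming an unknown from its position alone, after a treatment capable of several reactions. Preparation can add pieces to a molecule as well as break it, and a separation won't say which happened. I remember that membrane proteins heated in strong detergent can clump into a tidy gel band that gets mistaken for a sugar-modified form.

My second spot would be that band, and opening of the ether bridge would be my comfortable story. I could overestimate over-reduction and waste precursor on shorter runs while leaving the real source untouched.

So no, I couldn't. Odd as it seems under hydrogen, Pd/C in HCl buffer can give this amine with one chlorine substituted, probably on the phenol ring. Neither the mechanism nor the typical amount is known. I'll need positive-ion LC-MS to distinguish the target at 430.21, over-reduction at +2, and chlorination at +34, with its one-third-height isotope peak at 466.17. If chlorine is there, I'll remove that product before biotinylation and make the next batch from free base with acetic acid in place of HCl.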